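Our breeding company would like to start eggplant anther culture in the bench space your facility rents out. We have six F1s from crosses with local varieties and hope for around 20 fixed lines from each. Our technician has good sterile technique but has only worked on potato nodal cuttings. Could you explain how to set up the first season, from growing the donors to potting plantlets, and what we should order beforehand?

Use the Dumas de Vaulx anther protocol and allow 12 to 18 months to seed. Order its C and R media, MS, sucrose, agar, Gelrite, kinetin, 2,4-D, zeatin riboside, dishes, fine forceps, bleach, DAPI, colchicine and lanolin. Book a hood, fluorescence microscope, two incubators and ploidy testing.

Grow ten donors per F1, removing fruit. Have your technician practise picking buds with vacuolate microspores and removing filaments, then plate 300 anthers per cross. Responses vary widely, so scale up accordingly, expecting 1,000 or more each.

Culture surface-sterilised buds' anthers on C medium (5 mg/l of each of kinetin and 2,4-D) for eight dark days at 35 °C, then at 25 °C with light. On day 12, transfer to R (0.1 mg/l kinetin).

Crosses that only callus on C may give embryos on half-strength MS with 15 g/l sucrose, 2 mg/l zeatin riboside and 7 g/l Gelrite, so compare both before scaling up.

Root embryos without hormones and pot under cover. Double haploids with 0.5% colchicine in lanolin, and check diploids with markers.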